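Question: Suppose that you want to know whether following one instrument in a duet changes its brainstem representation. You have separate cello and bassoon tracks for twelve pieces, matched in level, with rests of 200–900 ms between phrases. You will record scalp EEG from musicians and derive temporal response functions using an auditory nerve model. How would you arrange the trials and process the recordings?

Model answer: The stimulus has intermittent silences, and the target is a tiny response recognised by its short delay. Whenever other stimulus events provoke large, prolonged activity, deconvolution may spread it across that delay. Any effect of the task on this activity is then attributed to the wrong source.

For speech, pauses of only 500 ms evoke attention-dependent cortical offset and onset responses, which appear as a slow shift through zero lag. Musical rests may act similarly, giving equal brainstem peaks unequal heights. Whether they do, and in which direction, has to be measured.

I would present each passage twice, once with each instrument attended, counterbalancing order. Balancing narrators is insufficient for speech, so I would not rely on balancing instruments across different pieces. I would average the unmasked 1–20 Hz EEG around rests, grouped by duration, to identify those that evoke responses. Before deconvolving the brainstem-band EEG, I would zero it during such rests in either part, even while the other plays. I would use this record for both instruments, note the fraction lost, and compare wave V only if the baselines agreed at long negative lags.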